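When does a positive signal fail to identify its source?

Mouse innate lymphoid cells are often counted with a Rorc lineage reporter. The much commoner T cells carry it too, and those showing little T cell receptor slip past the usual exclusion, inflating the count until CD5 staining exposes them.

The protein MPP8 is used to locate the silencing complex HUSH on DNA. It also binds there without HUSH, so its signal can rise where the complex is being lost. In both cases, two sources feed one readout.

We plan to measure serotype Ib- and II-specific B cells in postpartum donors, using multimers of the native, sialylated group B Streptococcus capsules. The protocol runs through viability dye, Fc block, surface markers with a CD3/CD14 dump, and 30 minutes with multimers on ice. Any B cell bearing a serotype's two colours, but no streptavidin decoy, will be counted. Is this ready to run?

The plan equates carrying a label with having an identity, which overcounts whenever the label has a second route in.

| Part | Lymphoid cells | HUSH | This assay |
|---|---|---|---|
| Label | Reporter | MPP8 | Multimer |
| Extra source | T cells | Independent MPP8 | B cells probably binding through Siglecs |
| Inadequate safeguard | Receptor exclusion | Using known targets | Dump, decoy, two colours |

Siglecs recognise sialic acid, so these cells are real B cells binding real polysaccharide. They pass all three safeguards and would exaggerate the donors' capsule-specific repertoire.

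The protocol needs two changes. Whereas the other fields add an identifier, here you also obstruct the second route. After surface staining, apply unlabelled anti-Siglec-9 at 10 µg/mL, trying 15–20 minutes on ice before the multimers. Then require exactly the assigned two fluorochromes, listing cross-reactive cells separately. In a sample split with and without the blocker, those cells should diminish while single-serotype populations hold steady.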